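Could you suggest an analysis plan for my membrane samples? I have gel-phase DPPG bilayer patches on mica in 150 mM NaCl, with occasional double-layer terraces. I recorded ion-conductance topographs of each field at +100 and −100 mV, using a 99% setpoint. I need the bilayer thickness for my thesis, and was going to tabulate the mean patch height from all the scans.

Build the analysis around your terraces. Measure from the first bilayer to the second, where equal charges give equal pipette standoffs. Confirm that this step vanishes when you subtract the aligned images.

Drop the pooled height above mica. Standoff is greatest over nearly neutral surfaces and decreases with either charge sign, so opposite biases do not cancel the error. Your anionic patches could read too thin in both. The difference between biases tracks charge contrast almost linearly.

For height above mica itself, use atomic force microscopy at about 100 pN, or estimate it with simulated standoffs.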